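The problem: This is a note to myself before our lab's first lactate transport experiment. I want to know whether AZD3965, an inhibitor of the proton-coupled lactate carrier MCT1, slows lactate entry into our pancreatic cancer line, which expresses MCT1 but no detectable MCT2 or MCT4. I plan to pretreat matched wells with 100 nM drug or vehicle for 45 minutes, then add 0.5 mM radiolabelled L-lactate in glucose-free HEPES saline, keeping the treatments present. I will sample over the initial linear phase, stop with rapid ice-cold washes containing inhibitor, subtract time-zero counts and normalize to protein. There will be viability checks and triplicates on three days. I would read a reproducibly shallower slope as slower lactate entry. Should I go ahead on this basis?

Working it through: Each slope will represent counts retained per milligram of protein per unit time. Label must cross the membrane, remain inside through the washes and be divided by a fair measure of cell material. A shallower slope would mislead only if the drug changed one of the later steps while leaving entry alone.

Retention is the first candidate. Lactate can be exported again or metabolized to carbon dioxide, so late accumulation reflects metabolism and pool size as well as transport. Sampling the initial linear phase keeps those losses small. Escape during washing could differ between groups, but both receive rapid, cold washes with inhibitor. Any remaining loss should be greater from vehicle cells, which would shrink the apparent inhibition. Surface binding and carried-over medium are covered by the time-zero subtraction, while cell loss and toxicity are covered by protein normalization and viability checks.

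The pretreatment is a subtler possibility. With no detectable MCT2 or MCT4, blocking MCT1 for 45 minutes could trap endogenous lactate and acidify the cytoplasm. Internal unlabelled lactate does not dilute the external tracer, however, and tends to accelerate its uptake by exchange, working against a false positive. Acidification could weaken the proton gradient, but the result would still be slower entry caused by the drug. That would matter for assigning an exact fraction of carriers blocked, which is not the question being asked.

A real effect might instead be hidden by too little drug or another entry route. AZD3965 is known to act at low nanomolar concentrations, so 100 nM, preincubated and kept present, should be ample. At 0.5 mM, lactate is below the usual millimolar Km of MCT1, and very little exists as the freely diffusing acid near neutral pH. Carrier-mediated uptake should therefore dominate the vehicle signal.

None of these alternatives undermines the intended reading. The experiment should go ahead as written, and a shallower slope reproduced across the three days can be taken with good confidence to mean that AZD3965 slows lactate entry into this line.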